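A step that sorts wanted from unwanted material can remove some of the very thing being measured. In migration assays, cells crawl through a porous membrane and are counted on its underside. Some cross and then fall off, so a drug that loosens their grip can seem to block migration. The count depends on staying as well as arriving.

**Exercise.**

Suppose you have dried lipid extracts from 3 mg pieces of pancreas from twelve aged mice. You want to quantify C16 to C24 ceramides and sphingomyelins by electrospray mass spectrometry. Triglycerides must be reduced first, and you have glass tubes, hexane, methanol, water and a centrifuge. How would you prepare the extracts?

**Solution.** Removing fat means sorting by solubility, and targets that resemble the contaminant will tend to follow it. In a hexane/methanol partition, ceramides entering the hexane are the fallen cells. They go uncounted while sphingomyelins remain, depressing the apparent ratio between the two.

What loosens their hold on methanol is water, a fact you must know about this system. Relative to anhydrous methanol, 5% water costs more than half the ceramide signal, and C16 is not spared. At 2%, about a quarter is lost, with most triglyceride still removed. Using none lets fat through.

Add class-matched standards now, including deuterated ceramide, then 2 mL of hexane and 1 mL of methanol containing exactly 2% water. Vortex three times for 30 seconds, centrifuge for five minutes, and dry the lower layer for analysis.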